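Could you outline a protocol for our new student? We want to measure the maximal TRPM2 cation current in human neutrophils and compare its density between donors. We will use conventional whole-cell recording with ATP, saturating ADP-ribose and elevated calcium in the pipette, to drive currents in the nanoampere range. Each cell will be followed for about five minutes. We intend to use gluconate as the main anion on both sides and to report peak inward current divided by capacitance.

Your solutions suit the job. Neutrophils develop a "swelling-activated" anion current over the minutes after break-in, and gluconate carries a little of it. That matters when the cation signal is small. Your nanoampere currents will dwarf the remainder, so chloride replacement on both sides is enough, and you need no anion channel blocker.

1. Make a buffered sodium gluconate bath. Include calcium, which supports TRPM2 activation, and allow for the fact that gluconate binds some of it.

2. Make the caesium gluconate pipette solution at normal ionic strength, with your ATP, ADP-ribose and calcium. Retain a little chloride for the silver/silver chloride wire. Check pH and osmolarity, and freeze aliquots so that all donors are tested with the same batch.

3. Ground the bath through an agar bridge. Determine the liquid junction potential and correct your voltages for it.

4. Keep the isolation procedure, the time since the blood draw and the recording temperature consistent between donors.

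5. Form a gigaohm seal, break in, and note capacitance and series resistance promptly. Compensate the series resistance and monitor it throughout. This deserves most of your student's attention, because 1 nA across 10 MΩ of uncompensated resistance produces a 10 mV error.

6. Hold at 0 mV and ramp from −100 to +100 mV every two seconds for the five minutes.

7. Once the current has peaked, briefly replace the permeant bath cations with NMDG. Inward TRPM2 current should collapse, which helps distinguish it from a failed seal.

8. Read the peak at one fixed voltage, such as −80 mV, and divide by capacitance. Exclude cells that exceed a voltage error limit chosen beforehand.

9. Average the cells from each donor, and report the spread alongside each mean.

Have your student make up the gluconate solutions and record as you proposed.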